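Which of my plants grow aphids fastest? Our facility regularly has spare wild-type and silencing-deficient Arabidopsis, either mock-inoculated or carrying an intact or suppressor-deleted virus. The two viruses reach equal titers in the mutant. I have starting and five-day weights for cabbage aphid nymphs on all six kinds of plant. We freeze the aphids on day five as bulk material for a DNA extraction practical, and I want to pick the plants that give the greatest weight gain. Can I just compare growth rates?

Yes, you can. Calculate each nymph's relative growth rate as (ln final weight − ln initial weight)/5, and average the nymphs that shared a plant. Fit a two-way analysis of variance with host genotype, inoculation and their interaction, then compare the six means with confidence intervals. If the best few are indistinguishable, take whichever plants are easiest to get. Check survival as well, since you need enough aphids left to harvest.

A design like yours does cause trouble when someone uses the mutant plants to decide what a viral gene does during normal infection. The host mutation can change poor growth from a matter of reduced feeding to one of toxicity, while the weights look alike. That person would need feeding recordings and a recovery test on healthy plants to tell the two apart.

You are freezing the aphids on day five and choosing plants by weight gain. A missing milligram costs you the same whatever caused it, so those assays could not alter your choice. Your balance has already measured what you need.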